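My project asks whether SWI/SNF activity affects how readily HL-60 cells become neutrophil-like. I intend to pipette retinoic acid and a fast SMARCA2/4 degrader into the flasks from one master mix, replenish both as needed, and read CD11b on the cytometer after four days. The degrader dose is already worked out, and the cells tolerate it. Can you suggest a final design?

Split that master mix so the degrader goes in a day ahead of retinoic acid, then keep it present. Given together, they allow signaling to begin before the remodeler and its effects have faded, which can hide an early requirement. When adding retinoic acid, confirm target loss, good viability and unchanged CD11b.

Compare this with same-day and later starts, all dosed to the end. In other pretreated flasks, remove only the degrader on successive days and verify protein recovery. These series matter because the one-day lead comes from stem cells and may not transfer.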